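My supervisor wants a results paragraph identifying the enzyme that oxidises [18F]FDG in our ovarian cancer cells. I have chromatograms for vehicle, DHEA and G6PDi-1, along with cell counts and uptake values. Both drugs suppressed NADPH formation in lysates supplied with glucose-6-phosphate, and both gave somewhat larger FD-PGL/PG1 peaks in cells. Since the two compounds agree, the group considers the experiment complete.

Both drugs were validated on glucose-6-phosphate, whereas the peak comes from FDG-6-phosphate. That gap matters, because blocking oxidation of one doesn't tell me whether oxidation of the other goes up or down. It is tempting to write that G6PD is dispensable and H6PD takes over. Yet these two compounds can both push uptake and FD-PGL/PG1 upward while G6PD knockdown takes away roughly two thirds of the metabolite and H6PD knockdown leaves it nearly intact. Their agreement settles nothing about the source.

Before writing, I need three sets of cells, given control, G6PD or H6PD siRNA. Once blots of both proteins show depletion, probably on day three, I'll label for an hour in physiological glucose. I'll compare the lactone plus acid share of total peak area, also scaled by uptake per cell, and look for a loss.

Meanwhile I'll test each drug against vehicle on both sugar phosphates, watching NADPH at 340 nm.

Support for this pattern is thin and other groups' findings differ, so my paragraph will follow our own knockdowns.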